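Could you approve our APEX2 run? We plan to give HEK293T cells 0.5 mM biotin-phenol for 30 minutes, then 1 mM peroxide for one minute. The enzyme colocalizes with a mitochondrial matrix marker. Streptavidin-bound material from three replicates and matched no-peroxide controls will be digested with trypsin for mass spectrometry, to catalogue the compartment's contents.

Mistargeted enzyme is the usual worry, but your colocalization answers that.

I also paused at the probe concentration, since it is a stock figure. A dose established for one class of molecule can fall short when borrowed for another that reacts differently. This happens in APEX2 labeling of RNA, where the 0.5 mM inherited from protein work limits yield. There, 5 mM biotin-aniline recovers more without evident loss of specificity, whereas 5 mM biotin-phenol adds off-target RNA.

That problem requires a change of target, however, and your trypsin digest tells me that you are collecting proteins. You are using the recipe for the job it was developed to do. Keep 0.5 mM biotin-phenol and the one-minute pulse, quench as usual, and run your three replicates.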